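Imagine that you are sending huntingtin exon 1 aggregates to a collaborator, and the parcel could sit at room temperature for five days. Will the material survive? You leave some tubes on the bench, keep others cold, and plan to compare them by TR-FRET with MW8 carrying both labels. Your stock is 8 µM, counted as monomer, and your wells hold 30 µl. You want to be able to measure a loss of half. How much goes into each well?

Many of you will say a few nanomolar, because you have been warned about the hook effect. Do that, and both sets of tubes will probably look like buffer. This assay needs roughly 40 nanomolar just to see aggregates, and it gives you about two logs from there. Yes, MW8 can detect picomolar amounts, but that takes an electrochemiluminescence plate, where you wash the background away. In FRET the unbound label stays, and two antibodies must land close together, which may explain the gap.

So be generous. Dilute your resuspended stock eightfold in buffer with albumin and Tween-20, then mix 15 microliters with 15 of antibody. You now have 500 nanomolar, and losing half still leaves 250. Your well is five times the 6 microliter recipe, so use 5 nanograms of terbium antibody and 50 of d2 antibody. Wait an hour at room temperature, then read at 665 and 615 nanometers.

These boundaries have had little testing, so first halve your way from a few micromolar to about 20 nanomolar, and work high in the region where signal tracks concentration.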